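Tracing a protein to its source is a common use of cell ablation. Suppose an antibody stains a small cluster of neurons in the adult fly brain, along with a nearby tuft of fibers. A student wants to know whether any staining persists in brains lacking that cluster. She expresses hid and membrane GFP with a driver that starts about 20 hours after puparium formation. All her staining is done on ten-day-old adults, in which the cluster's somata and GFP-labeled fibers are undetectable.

The usual approach is to express hid and confirm loss in adults, and its flaw is that adult brains cannot show when the cells disappeared. Hid must build up, the neurons must die, and their remains must be cleared. In the pupal brain, roughly half the membrane signal may persist two days after a driver starts, although that estimate comes from limited material. When the question is how neighbors shape a developmental event, drivers must therefore be chosen by imaging the loss during that event.

Here, however, the student needs the cells absent only when she stains, at ten days of adulthood. She has confirmed their absence at that very age. Whether they vanished early or late in pupal life does not change this, so neither an earlier driver nor a pupal time course is needed.

She should proceed as usual. She stains ablated flies and same-age controls lacking hid together, images the same region and depth with identical settings, and confirms GFP loss in each ablated brain. She then compares the antibody signal and reports how much persists without the cluster.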